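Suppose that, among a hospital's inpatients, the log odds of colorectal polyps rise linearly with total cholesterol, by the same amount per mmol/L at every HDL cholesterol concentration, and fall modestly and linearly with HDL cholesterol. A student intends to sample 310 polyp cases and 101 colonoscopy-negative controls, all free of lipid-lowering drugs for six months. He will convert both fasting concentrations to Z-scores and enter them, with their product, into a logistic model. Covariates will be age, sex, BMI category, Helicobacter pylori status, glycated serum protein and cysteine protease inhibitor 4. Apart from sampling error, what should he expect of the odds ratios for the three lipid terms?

Let's write the true log odds as a constant plus a × total cholesterol minus b × HDL. Z-scoring only shifts and rescales each axis, so it cannot create a product term. Sampling 310 cases and 101 controls changes the intercept and leaves the slopes alone.

We might worry that HDL is counted twice, since it is part of total cholesterol. But if we substitute non-HDL plus HDL for the total, the expression stays linear. The overlap can correlate the predictors and widen their intervals, but it supplies no interaction. It does mean that raising HDL at fixed total cholesterol represents replacing non-HDL cholesterol with HDL.

Could the other steps do something unintended? Fasting mainly affects triglycerides, and the drug exclusion applies to both groups. Adjusting for BMI, glycated protein or a possible lesion marker such as cysteine protease inhibitor 4 could shift the slopes. To erase them, however, those covariates would have to carry nearly the whole lipid association, and nothing here suggests that.

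So we expect an odds ratio above 1 per standard deviation of total cholesterol, modestly below 1 per standard deviation of HDL, and about 1 for their product.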